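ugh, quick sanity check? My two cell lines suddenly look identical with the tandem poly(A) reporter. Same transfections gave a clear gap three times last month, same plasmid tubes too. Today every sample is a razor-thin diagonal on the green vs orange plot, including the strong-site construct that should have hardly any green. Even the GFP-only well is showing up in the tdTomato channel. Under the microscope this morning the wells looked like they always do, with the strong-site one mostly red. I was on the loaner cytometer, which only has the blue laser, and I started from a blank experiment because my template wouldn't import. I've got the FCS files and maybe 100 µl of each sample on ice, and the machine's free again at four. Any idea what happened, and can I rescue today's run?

My best bet is uncompensated GFP spilling into the orange channel. The blue laser excites tdTomato poorly, and your blank experiment lost the compensation. The GFP-only signal fits, and the microscope says the biology is fine.

First check that you plotted the right detector, around 585/42, and that neither channel is saturated. Then compensate the existing files using untransfected, GFP-only and tdTomato-only cells. If the strong-site construct leaves the diagonal, today's run may be usable.

At four, lower any saturating voltages and run controls first, then samples at identical settings. Without a tdTomato-only control, you can still subtract GFP spillover.

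If red remains too dim, find a 561 nm laser. Before using up your samples, fix half in 2% formaldehyde for 15 minutes, wash, and refrigerate in the dark.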